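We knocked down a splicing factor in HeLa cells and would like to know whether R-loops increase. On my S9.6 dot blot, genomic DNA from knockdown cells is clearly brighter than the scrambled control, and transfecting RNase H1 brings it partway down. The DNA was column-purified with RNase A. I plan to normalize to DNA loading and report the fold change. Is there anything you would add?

Normalizing to loading and citing the rescue is the usual approach, but it never establishes what the antibody bound. Double-stranded RNA also reacts with S9.6 and can persist through RNase A. Both your knockdown and RNase H1 expression could alter its abundance. How much it matters in your cells needs measuring.

I would divide each sample, controls included, into three 300 ng portions in RNase III buffer. Leave one undigested, add 2 units of RNase III to the next, and add RNase III plus RNase H to the last. Incubate at 37°C for three hours, clean up with phenol/chloroform and ethanol precipitation, and blot half of each side by side.

Your hybrid estimate is the RNase III signal minus the two-enzyme signal from that same sample. Base your approximate fold change on these differences. The drop from undigested to RNase III alone reveals the RNA contribution. Expect next to nothing after both enzymes, and strengthen the digestion if a spot persists. If the corrected increase still reverses with RNase H1, the rescue becomes good supporting evidence.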